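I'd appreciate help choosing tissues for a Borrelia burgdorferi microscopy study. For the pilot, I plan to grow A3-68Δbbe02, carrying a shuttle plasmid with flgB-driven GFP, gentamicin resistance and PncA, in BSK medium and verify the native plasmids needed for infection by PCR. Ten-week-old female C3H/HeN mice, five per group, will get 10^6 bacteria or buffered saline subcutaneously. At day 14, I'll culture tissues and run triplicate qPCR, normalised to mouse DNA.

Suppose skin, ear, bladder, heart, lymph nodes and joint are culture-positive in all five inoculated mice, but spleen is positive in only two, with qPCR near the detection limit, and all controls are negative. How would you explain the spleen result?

The spleen most likely holds very few spirochetes, which is normal for B. burgdorferi. It favours skin and collagen-rich tissues, whereas the spleen efficiently clears blood-borne bacteria. Near the detection limit, whether a sample contains a viable organism is partly chance, so two positives out of five is unsurprising.

Could the GFP plasmid be weakening the strain? A burden large enough to matter should also impair spread to the ear, heart, bladder and joint, yet these were positive in every mouse, so tissue preference explains the pattern well.

For microscopy, leave out the spleen and prioritise ear and skin, followed by heart, joint and bladder.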